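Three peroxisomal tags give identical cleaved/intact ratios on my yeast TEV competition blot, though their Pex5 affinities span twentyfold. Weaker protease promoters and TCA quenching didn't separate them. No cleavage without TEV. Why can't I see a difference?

My best bet is that cleavage continues after import. Peroxisomes import folded proteins with their partners, so TEV can probably ride in on its substrate and keep cutting, which quenching can't undo. That route is unproven, so check by imaging.

Use RFP, a TEV site, YFP and then the tag, since RFP cut in the cytosol is stranded while RFP cut inside stays there. Image live at one TEV level that leaves RFP in both compartments, avoiding saturation. Locate peroxisomes by YFP, subtract background, and divide mean peroxisomal by mean cytosolic RFP to get B. The imported fraction is roughly Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085 in glucose. Higher means faster.

Include a very poor tag and a tagless or pex5 deletion control. The no-import control should be diffuse and almost fully cleaved. If cleavage is poor, fix TEV activity or site accessibility first.

If imaging separates only the poor tag, Pex5 binding may not be limiting, with docking or Pex5 recycling setting the rate. Overexpression worsens this by saturating import, so check that RFP is punctate without TEV. Put the reporter on a weak promoter, and compare with and without a strong PTS1 competitor.

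If nothing separates, TEV may still be in excess, or old protein may mask differences. Try a short reporter pulse with TEV already present, imaging at 15, 30, 60 and 120 minutes. For any blots, run a twofold lysate dilution series, since saturated bands flatten ratios.

If competition and lowering Pex5 also fail to split your tags by imaging, treat them as equivalent under these conditions.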